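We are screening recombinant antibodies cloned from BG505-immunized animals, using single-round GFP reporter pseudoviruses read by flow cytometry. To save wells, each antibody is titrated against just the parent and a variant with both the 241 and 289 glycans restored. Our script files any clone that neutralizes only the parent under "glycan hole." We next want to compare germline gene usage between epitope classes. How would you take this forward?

Your double knock-in contains P291S, and that change by itself can block C3/V4 antibodies. The double presumably does too, whichever reporter you read, so your gene comparison could pool unrelated specificities.

Reclassify the clones first. Titrate them on the parent and on S241N, P291S and T465N individually. In the same run, include single glycan deletions at 339, 363 and 392, plus changes at 357–360 and 396. Use known hole antibodies and a broadly neutralizing antibody as controls. Fit IC50 values from the GFP-positive fractions, and flag 100 × parent IC50 / mutant IC50 below 50%.

Have the script judge each complete profile. Retain clones that are S241N-sensitive and largely indifferent to C3/V4 changes, then check representative footprints to exclude fusion-peptide binders. File losses at 357–360 or 396 under "C3-region." Refine that to guinea pig-type C3/V4 when glycans 339/392 are needed and S241N is tolerated. Refine it to provisional C3/465 when T465N is the only knock-in that matters, since T465N remains untested on guinea pig C3/V4 antibodies. Clones affected solely by P291S stay unresolved.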